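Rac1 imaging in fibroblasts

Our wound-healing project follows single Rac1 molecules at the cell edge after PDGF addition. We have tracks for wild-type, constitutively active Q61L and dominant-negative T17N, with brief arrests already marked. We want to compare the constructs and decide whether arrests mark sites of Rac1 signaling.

T17N inhibits signaling by holding on to exchange factors. If those move slowly, it could arrest more than Q61L despite being inactive.

1. Track exchange factors and effectors after PDGF, because any slow partner can arrest Rac1.
2. Compare arrested time per tracked time against serum-starved wild-type, because T17N may give a high baseline.
3. Measure GTP loading before calling arrests signaling, since activator binding can be unproductive.
4. Check T17N for activator colocalization yourself, because this warning comes from KRAS, where laboratories' results vary.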